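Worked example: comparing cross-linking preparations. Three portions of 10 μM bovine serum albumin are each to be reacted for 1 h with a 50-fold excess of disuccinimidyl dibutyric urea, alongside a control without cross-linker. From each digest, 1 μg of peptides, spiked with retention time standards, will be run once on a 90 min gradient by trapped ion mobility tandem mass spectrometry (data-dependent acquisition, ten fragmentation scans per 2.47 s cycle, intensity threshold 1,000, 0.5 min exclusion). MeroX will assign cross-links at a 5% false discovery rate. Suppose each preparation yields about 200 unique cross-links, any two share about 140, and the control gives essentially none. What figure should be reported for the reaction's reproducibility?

Your overlap works out at 140 of 200, or 70% (54% of the 260 links in a pair's combined list), but consider what a link has to survive to be counted. The linker may hydrolyse or bridge two residues, and variation there belongs to the reaction. The linked protein must then be digested, and its peptides recovered, eluted and ionised. Losses at these steps vary too, though parallel handling should keep the differences modest.

The larger concern is selection for fragmentation. Cross-linked peptides are scarce among ordinary peptides and hydrolysed linker adducts. Data-dependent acquisition picks weak precursors inconsistently, and a selected one may still give a spectrum just below MeroX's cutoff. A link present equally in all three tubes can therefore appear in only one list. Repeat injections of a single digest could plausibly disagree by a few tens of percent, enough to explain your entire gap. Retention time standards and a clean control do not measure this.

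False assignments also rarely recur. They account for roughly ten links per list, or more if the 5% applies to spectra, so they probably explain only part of the 60 unshared links.

You cannot extract a figure for the reaction's reproducibility from this design. Report 70% as the pairwise identification overlap of the whole workflow, since the chemistry may well be much more consistent. Inject each digest about three times and compare overlap within and between preparations. Better still, compare cross-link precursor intensities, matched by mass, retention time and mobility, and report the between-preparation variation beyond that of reinjection.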